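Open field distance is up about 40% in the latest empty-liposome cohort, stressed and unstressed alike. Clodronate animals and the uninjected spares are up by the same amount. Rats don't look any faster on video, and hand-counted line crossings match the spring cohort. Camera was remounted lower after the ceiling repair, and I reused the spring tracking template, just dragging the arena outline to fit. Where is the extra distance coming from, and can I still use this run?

The extra distance almost certainly comes from the old calibration. With the camera lower, each centimeter of floor covers more pixels, and dragging the arena outline doesn't update the scale. That inflates every group equally while leaving line crossings unchanged. The run should be fine to use once corrected.

To confirm, measure an arena side in the software using the current template. If a 100 cm side reads about 140 cm, you have your answer. Recalibrate on a frame from this run, using known dimensions at floor level in both directions, then redraw the zones and reanalyze. If you only have exported distances, multiply them by true side length divided by apparent side length. Use that measured ratio rather than forcing the means to match spring.

Reanalysis is better because speed, immobility thresholds and any zones defined in centimeters are also affected. Check center time in particular, since the inner zone may not have resized with the outline.

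If some excess remains, overlay the track on a resting rat. A jittering point adds distance, which you can fix by adjusting the detection size limits for the larger image and applying the same smoothing to both cohorts. Your hand counts remain a valid fallback. In future, film a ruler on the arena floor at the start of each session.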